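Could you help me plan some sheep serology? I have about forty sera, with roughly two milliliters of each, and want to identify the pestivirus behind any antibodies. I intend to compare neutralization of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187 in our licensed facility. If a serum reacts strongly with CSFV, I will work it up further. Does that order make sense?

Bring genotype 2 CSFV into the opening run for all forty. Your follow-up rule would miss sheep infected with the Italian ovine pestivirus, a relative of CSFV. Their titers against genotype 1, which includes Alfort/187, are usually only in the tens and generally trail BDV, while genotype 2 titers typically run into the thousands. You would tend to report BDV and stop.

Use Diepholz or Catalonia01 beside your three viruses, and add the ovine virus if someone can supply it. Dilute far enough to reach every endpoint, and never average the genotypes. Where genotype 2 or the ovine virus comes out well ahead of BDV and BVDV, suspect a CSFV-related infection.

Those rough titers apply to pregnant ewes around six weeks after experimental infection with one isolate, and long-standing infections may differ. Nor will the ranking reliably distinguish the ovine virus from CSFV. If you have placentas or fetal tissues, test them by RT-qPCR specific for the ovine virus. With or without tissues, ask the veterinary authority to exclude CSFV whenever a result looks CSFV-like.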